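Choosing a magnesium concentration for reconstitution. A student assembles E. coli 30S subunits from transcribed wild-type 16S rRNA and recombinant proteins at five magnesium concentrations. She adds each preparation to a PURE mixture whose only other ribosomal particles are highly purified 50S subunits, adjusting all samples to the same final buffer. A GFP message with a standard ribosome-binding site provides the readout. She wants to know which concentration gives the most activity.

Subtract a blank lacking 16S rRNA from each reading, and choose the concentration with the highest fluorescence across replicates.

More care is needed when native 30S subunits share the tube. They translate ordinary reporters, and can even read orthogonal ones, to an extent that varies between labs and must be checked locally. Here the mixture contributes only 50S subunits, which cannot translate alone. Signal above the blank therefore comes from the student's reconstituted particles, and the standard reporter is the right choice.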